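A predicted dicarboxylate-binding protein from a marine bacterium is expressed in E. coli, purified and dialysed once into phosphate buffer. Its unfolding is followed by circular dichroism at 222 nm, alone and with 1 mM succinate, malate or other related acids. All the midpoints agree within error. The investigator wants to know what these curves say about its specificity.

The curves compare protein as purified with protein plus additive. Because it folded among host metabolites, the reference may already contain ligand, whichever instrument follows unfolding.

Consider what dialysis removes. With empty protein P, free ligand L and complex PL, KD = [P][L]/[PL]. Only L crosses the membrane, so the fraction able to escape is

f = [L]/([L] + [PL]) = KD/(KD + [P]).

For KD = 0.05 µM and [P] = 10 µM, removal is about 200 times slower than for an unbound solute. It slows further as sites empty, and stops when outside ligand matches free ligand inside.

It follows that you should renew the buffer about four times, agitate strongly and remeasure the same acids. An absent shift can become one of about 10 °C, even though equilibrium theory predicts some stabilisation without stripping. If nothing changes, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, verify cooperative melting and retest.

This explanation is inferred from few proteins, so look for a lowered baseline midpoint or check occupancy by mass spectrometry.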